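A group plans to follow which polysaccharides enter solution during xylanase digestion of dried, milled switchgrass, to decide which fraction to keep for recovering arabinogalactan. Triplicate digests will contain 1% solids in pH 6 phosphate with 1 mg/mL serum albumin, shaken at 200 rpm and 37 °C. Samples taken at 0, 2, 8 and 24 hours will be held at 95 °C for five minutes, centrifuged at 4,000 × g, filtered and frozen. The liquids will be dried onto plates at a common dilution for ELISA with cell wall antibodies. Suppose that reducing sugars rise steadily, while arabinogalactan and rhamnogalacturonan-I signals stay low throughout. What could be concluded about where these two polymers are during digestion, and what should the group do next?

It's tempting to say that both polymers stay in the solids, but we have only measured what survives processing, sticks to a plate and binds an antibody. Rising reducing sugars suggest that the enzyme works, yet xylan fragments alone could explain them.

Suppose some arabinogalactan does dissolve, as it readily can. Five minutes at 95 °C and pH 6 shouldn't destroy it, and free polymer won't sediment at 4,000 × g. However, we are heating it with albumin, which can aggregate and might carry arabinogalactan proteins and associated pectin into the pellet or onto the filter. Material that was soluble during digestion would then look insoluble. The zero-hour sample gets the same treatment, so it can't exclude this.

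Whatever passes the filter is then dried down with the remaining albumin, a blocking agent. Our 1% solids is 10 mg/mL, so if a hundredth dissolved as these polymers, we'd have 10 × 0.01 = 0.1 mg/mL competing for plastic with up to 1 mg/mL albumin. A common dilution preserves that imbalance. Small fragments might also wash off the plate, and side activities in the enzyme could remove epitopes.

So we can't yet locate either polymer. Even finding them in the heated pellet wouldn't tell us where they had been during digestion.

We should keep both fractions and repeat the digest, separating liquid from solids before any heating. We would then hydrolyze the liquid, washed residue and starting material and balance galactose, rhamnose and galacturonic acid, using galactosyl linkages to identify arabinogalactan, since arabinose also comes from xylan. As one check, we should spike known polymers into parallel samples before heating or after filtration and run the original ELISA, which distinguishes handling losses from plate interference.

We then keep whichever fraction holds the arabinogalactan chemically. We'd expect, with moderate confidence, more in solution than the ELISA suggested, although much of the rhamnogalacturonan-I may really remain in the wall.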